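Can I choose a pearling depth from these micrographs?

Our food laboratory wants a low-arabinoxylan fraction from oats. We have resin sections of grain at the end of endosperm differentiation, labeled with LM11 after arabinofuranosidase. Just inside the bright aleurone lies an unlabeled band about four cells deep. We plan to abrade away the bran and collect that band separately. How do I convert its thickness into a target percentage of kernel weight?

Best answer: That band probably contains xylan, so check it before calculating a cut. In oat at this stage, those walls remain dark after arabinose removal but bind LM11 strongly after NaOH. The likely obstacle is acetylation, although the support is qualitative and alkali also loosens walls in other ways.

Return to your blocks and soak fresh sections in 2 M urea for half an hour. Rinse in PBS, then try 0.1 M NaOH at room temperature for 30–60 minutes. Adjust both dose and time to the least that gives maximal labeling without damage. Rinse until neutral, block and label as before. Run adjacent enzyme-only and buffer-only sections, and inspect the band with unchanged camera settings. Confirm any new fluorescence by checking that xylanase removes it and that wheat arabinoxylan competes it away.

If the band fills in, your reason for collecting it disappears. Either way, fluorescence cannot rank fractions by content, and developing grain may differ from what you mill. Set the depth by chemically measuring arabinoxylan in successive pearlings of mature kernels.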